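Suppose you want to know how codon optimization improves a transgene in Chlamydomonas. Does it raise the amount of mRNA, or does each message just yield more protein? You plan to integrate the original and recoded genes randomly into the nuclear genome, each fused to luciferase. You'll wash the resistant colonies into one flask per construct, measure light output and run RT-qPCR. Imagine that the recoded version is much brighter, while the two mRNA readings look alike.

It is tempting to announce an effect on translation. But that argument needs the mRNA levels to be truly similar, and you haven't shown that. Often most resistant colonies don't express the transgene, and RT-qPCR on such a mixture can miss a real difference. The evidence for this is narrow, but your whole conclusion hangs on that flat reading.

So go back to individual colonies. Assay the same number for each gene, about 160, against the untransformed parent. Count the expressers yourself, because one lab may get hardly any and another mostly positives.

Next, rank the clones by background-subtracted luminescence divided by chlorophyll fluorescence. Grow up the top five per gene, confirm that they still glow, and combine equal numbers of cells. Run RT-qPCR on DNase-treated RNA, with parental and no-reverse-transcriptase controls. Subtract the GBLP reference Cq from the transgene Cq, then take recoded minus original. That is ΔΔCq, and 2^(−ΔΔCq) is your mRNA ratio among top expressers.

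Report the fraction expressing separately, and judge translation by comparing this mRNA ratio with the activity ratio from those same pools.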